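Seeing near-normal survival in infected mice stripped of both CD4 and CD8 T cells, a hasty reader would decide that neither matters. Yet in that model, removing either alone lowers survival. The mechanism is unknown, though the subset left behind possibly causes injury.

Beta-spectrin also does better after a larger loss. Without its first domain it barely binds a partner in yeast, but shedding the next helix too makes binding strong, probably by uncovering the site. Both show an incomplete removal hiding the remainder's capacity.

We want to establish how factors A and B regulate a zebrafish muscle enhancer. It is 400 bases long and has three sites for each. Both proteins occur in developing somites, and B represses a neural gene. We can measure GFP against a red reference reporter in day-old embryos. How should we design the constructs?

Two inputs share one readout, so removing either may let the other interfere.

- A sites match the first subset or domain removed.
- B sites match the remaining subset or helix.
- Lost GFP matches poor survival or binding, and could be mistaken for lost activation.

Fly reporters can behave this way, but in this fish enhancer it is only a suspicion. Sites needed for expression might be blocking a repressor whose own sites look inert or mildly activating. Build the wild type, both singles and the double, even if one single is blank, and measure them together. Counter-repression should give a dim A mutant, a near-normal B mutant and a restored double. Name neither factor's role before checking for that recovery.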